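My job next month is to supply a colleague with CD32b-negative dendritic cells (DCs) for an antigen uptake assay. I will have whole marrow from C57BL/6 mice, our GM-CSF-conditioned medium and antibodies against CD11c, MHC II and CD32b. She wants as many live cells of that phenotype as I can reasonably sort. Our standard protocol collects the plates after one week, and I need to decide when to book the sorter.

I will book the sorter for day 7, as the protocol says. CD32b-negative DCs dominate whole marrow cultures at that age, and they are the cells she needs.

It is worth asking myself when a week would be too short. That happens when someone starts with sorted granulocyte-monocyte progenitors (GMPs) and wants their DCs. In this strain and medium, those DCs peak after the second week, whereas DCs from monocyte-dendritic cell progenitors peak within the first. An early harvest makes a good GMP culture look poor, so for that job I would feed for about three weeks.

My starting material is unsorted marrow, though, and my target is the CD32b-negative fraction. The CD32b-positive share rises as these cultures age. Two more weeks of feeding would shift the mixture toward the cells I intend to gate out.

That leaves me with a simple sequence.

1. I will prepare the marrow and plate it at our normal density in GM-CSF-conditioned medium, calling that day 0.
2. On day 3 or 4, I will replace half the medium with fresh GM-CSF medium.
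3. On day 7, I will collect the cells, count them and stain for viability, CD11c, MHC II and CD32b. I must leave out our usual anti-CD16/32 blocking antibody, since it can interfere with CD32b staining.
4. I will gate live single cells, then CD11c+ MHC II-high cells, and set the CD32b boundary with a control lacking that antibody.
5. I will sort the negative fraction, rerun a little to check purity and record the number recovered.

On the tube I will write the phenotype and the culture age. CD32b alone doesn't establish which progenitor a cell came from, and her assay doesn't require that claim. I'm telling her to expect the cells one week after plating.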